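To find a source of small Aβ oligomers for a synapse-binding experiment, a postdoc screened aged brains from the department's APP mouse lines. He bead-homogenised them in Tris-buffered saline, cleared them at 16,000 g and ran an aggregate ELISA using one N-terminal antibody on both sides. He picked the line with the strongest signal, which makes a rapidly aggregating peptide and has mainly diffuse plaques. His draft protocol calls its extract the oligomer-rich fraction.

The screen does not support that label. This ELISA detects large aggregates as well as small ones, and 16,000 g leaves many large ones suspended. Diffuse plaques probably shed such material during homogenisation, whereas dense cores mostly sediment. Fast aggregation can also drain the pool of small oligomers. His chosen line could therefore have the highest signal while being the poorest source of what he wants.

He should repeat the selection with the lines that form compact plaques included. For each, he should divide the supernatant, spin one part at 100,000 g and measure both parts in dilution series. The share removed is 1 − C100/C16, where C100 and C16 are the concentrations after the respective spins. He should rank the lines on the 100,000 g fraction, multiplying its volume by the dilution factor that reaches his target signal, and be prepared for the order to reverse.

Evidence for this reversal is narrow, so his own measurements should settle it. Even the material that survives the harder spin needs sizing before he calls it small oligomers.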